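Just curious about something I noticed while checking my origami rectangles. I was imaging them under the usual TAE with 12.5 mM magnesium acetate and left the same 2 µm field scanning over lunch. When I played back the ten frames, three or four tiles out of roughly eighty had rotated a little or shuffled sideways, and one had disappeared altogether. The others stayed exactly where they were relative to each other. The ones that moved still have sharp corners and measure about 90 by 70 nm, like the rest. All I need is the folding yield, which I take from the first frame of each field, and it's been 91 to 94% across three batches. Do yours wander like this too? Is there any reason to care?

A little wandering is normal for origami in that buffer, and it gives you no reason to doubt your yield.

The tiles are held on the mica by magnesium ions bridging two negatively charged surfaces. That attachment is reversible, so an occasional weakly bound tile will rotate, slide or lift off, often with a nudge from the tip. Because the others kept their relative positions, you are seeing real movement of individual tiles rather than drift. The sharp corners and unchanged dimensions show that the movers stayed intact, and the missing one most likely just desorbed.

Counting from the first frame is the right approach, since the tip has had the least chance to disturb anything, and 91 to 94% across three batches is good, consistent folding. With eighty tiles, counting noise alone is about three percentage points, so pool a few hundred per batch for a figure you plan to report, and consistently exclude tiles cut off by the image edge.

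I would change nothing for these measurements. If you later need to follow the same tiles over time, there are a few easy ways to keep them still:

- Use the gentlest force that still tracks the surface, which in tapping mode means a small free amplitude and a high setpoint.
- Keep sodium and other monovalent salts low, because they compete with magnesium and loosen the tiles.
- Add about 1 to 2 mM nickel chloride after deposition for firmer binding, increasing it if needed, since the EDTA in TAE takes up about 1 mM. Nickel also pins down spare staples, so the background may look dirtier.

It would only deserve attention if many tiles began streaking, tearing or vanishing during the first frame. In that case, lower the force first, then try fresh buffer and freshly cleaved mica.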